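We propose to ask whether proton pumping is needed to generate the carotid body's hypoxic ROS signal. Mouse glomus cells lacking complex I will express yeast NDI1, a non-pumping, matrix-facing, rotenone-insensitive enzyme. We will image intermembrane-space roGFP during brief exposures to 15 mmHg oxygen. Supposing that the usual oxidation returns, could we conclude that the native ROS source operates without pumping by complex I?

Reviewer's comment: This design exchanges a whole enzyme in order to remove one property. The newcomer brings its own side reactions, at its own location, so a recovered readout may have a different origin from the one that was lost.

Here, NDI1 probably leaks electrons into the matrix when hypoxia slows the chain, and the resulting peroxide may spread to the intermembrane space. You could therefore credit the native source with a signal made by the yeast protein.

Although the evidence is limited, NDI1 changes the glomus cell's hypoxic fall in matrix ROS into a rise, even alongside intact complex I, while the outer compartment looks normal. Please add matrix-targeted roGFP recordings in wild type and knockout, with and without NDI1, using no other GFP. Follow the background-subtracted F400/F484 ratio through baseline, hypoxia and recovery, and compare the sign of the change. If a reversible rise appears only with NDI1, report a rescue with altered ROS compartmentalization, and leave out the claim about the native source.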